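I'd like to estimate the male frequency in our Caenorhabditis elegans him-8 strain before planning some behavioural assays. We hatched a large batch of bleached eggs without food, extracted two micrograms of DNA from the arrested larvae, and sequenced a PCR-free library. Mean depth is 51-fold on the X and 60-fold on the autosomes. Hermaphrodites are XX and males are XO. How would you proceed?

Use the ordinary formula. XX animals can mimic males when PCR depletes an AT-richer X in a very AT-rich genome. Strongyloides ratti females can read near 0.7, an effect ascribed to a two-point GC difference, so such libraries need a female baseline first. Yours was never amplified, so that cause is absent.

Your ratio is 51/60 = 0.85, giving 2(1 − 0.85) = 30% males, assuming equal DNA per larva. Labs report mixed experience with coverage bias, and a quick plot of autosomal depth against GC will check yours. Plan the assays around 30%.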